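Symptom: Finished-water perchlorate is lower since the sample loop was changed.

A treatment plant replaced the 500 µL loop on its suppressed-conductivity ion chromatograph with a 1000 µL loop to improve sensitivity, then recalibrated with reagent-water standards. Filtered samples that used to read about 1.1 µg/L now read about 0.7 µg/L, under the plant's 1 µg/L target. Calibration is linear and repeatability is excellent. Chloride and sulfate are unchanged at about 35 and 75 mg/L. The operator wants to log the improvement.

Likely cause: The bigger loop loads twice as much chloride, sulfate, nitrate and carbonate. Their tailing peak distorts perchlorate, so part of its signal is missed. Normal drinking-water levels are enough to make 1 µg/L read 30–50% low in large injections. The shortfall increases as volume rises and concentration falls. Good linearity, repeatability and clean checks cannot detect it, and quantifying by height does not cure it.

Diagnosis: Reports from different laboratories conflict, so test your own instrument before accepting this explanation.

1. Analyse the major anions, and prepare a matching water free of perchlorate.
2. Add 1 µg/L perchlorate to one portion and 5 µg/L to another. Run both with 500, 750 and 1000 µL injections.
3. Compute recovery = response in spiked water ÷ response of the same concentration in reagent water. Do not let a passing high spike excuse a failing low one.

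Remedy: Work through these actions in order.

1. Adopt a loop that recovers 85–115% and still quantifies the target. Returning to the smaller loop may be the most useful change.
2. If none qualifies, dilute any samples concentrated enough to allow it. Clean up the rest on barium/silver/hydrogen-form cartridges. Flush with 15 mL of water, apply sample at 2 mL/min or slower, and send the first 6 mL to waste. Supply calcium chloride for the barium resin when calcium is low or unmeasured.
3. Check that perchlorate is resolved from its neighbours by at least 1.3, and process blanks and low spikes alongside. Expect cleanup to support reporting down to about 1.5 µg/L, so this target needs additional validation. Do not assume the cleanup will work for wastewater.
4. Settle marginal results by mass spectrometry or matrix-matched standards.

Results already collected: Divide each by the recovery for that water, loop and level. A reading of 0.7 exceeds the target whenever recovery is under 70%. Log these as probable exceedances pending confirmation.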